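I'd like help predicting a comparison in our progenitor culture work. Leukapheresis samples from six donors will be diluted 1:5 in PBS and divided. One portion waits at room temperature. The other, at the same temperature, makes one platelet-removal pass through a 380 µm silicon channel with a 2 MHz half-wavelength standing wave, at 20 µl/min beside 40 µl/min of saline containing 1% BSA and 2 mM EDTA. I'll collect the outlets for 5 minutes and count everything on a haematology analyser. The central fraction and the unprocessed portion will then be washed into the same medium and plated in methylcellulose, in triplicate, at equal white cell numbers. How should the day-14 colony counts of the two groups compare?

At equal white cell numbers, colony counts depend on the fraction of those cells that are progenitors and on whether they can still divide. Acoustic force scales with cell volume, so white cells, including progenitors, move into the central stream while most platelets stay at the sides. Removing platelets leaves progenitor frequency per white cell essentially unchanged.

A haematology analyser would count an injured cell as recovered, so it is worth asking whether the passage could do harm. Assuming a channel a few centimetres long and roughly 150 µm deep, a total flow of 60 µl/min gives an exposure of a second or two and a wall shear stress of roughly 1 Pa, similar to that in blood vessels. At 2 MHz and ordinary separation amplitudes, cavitation is not expected, the cells gather at the pressure node, and any warming is modest and brief. None of that should impair their growth. The EDTA and BSA are washed out, and both portions spend the same time at room temperature.

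Five minutes processes 100 µl of diluted sample, which should supply on the order of a million white cells, enough for triplicate plates at usual densities for mobilised apheresis material. Donors may differ widely, so compare each with their own control.

Expect about the same day-14 colony counts in the processed and unprocessed portions, with a similar mix of colony types and paired differences close to ordinary plating scatter.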